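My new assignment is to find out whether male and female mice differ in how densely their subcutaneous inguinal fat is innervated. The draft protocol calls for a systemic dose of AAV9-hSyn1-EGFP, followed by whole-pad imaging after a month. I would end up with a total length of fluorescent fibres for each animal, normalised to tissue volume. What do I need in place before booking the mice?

First I need to know which nerves my virus shows. Delivered this way, hSyn1 can leave out the pad's tyrosine hydroxylase (TH)-positive and CGRP-positive axons, although EF1α reaches both. I could end up comparing the sexes on a small, unrepresentative remnant. Since the outcome isn't the same in every lab, I'll pilot our stock in both sexes and stain for GFP, TH and CGRP together. If green runs along both kinds of fibre, hSyn1 stays. If it doesn't, I'll repeat with only the promoter changed to EF1α, and use that if it covers them.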